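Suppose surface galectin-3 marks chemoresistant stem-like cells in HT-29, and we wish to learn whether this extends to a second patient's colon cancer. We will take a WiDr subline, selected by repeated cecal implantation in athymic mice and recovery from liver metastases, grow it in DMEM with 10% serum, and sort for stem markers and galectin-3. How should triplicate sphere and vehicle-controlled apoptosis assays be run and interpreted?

I first ask what confirming a finding in a second line relies on. The approach assumes that differently named lines come from different people, so that agreement shows the finding survives a change of genetic background. WiDr lacks that property. Although it was deposited as a separate colon carcinoma, it is an established derivative of HT-29, with essentially the same short tandem repeat profile. Cecal implantation and recovery from liver metastases can change its behaviour, but cannot change the patient it came from.

Might the subline have been replaced or overgrown during passage? Mouse cell carryover or a mix-up is possible, and a species check and repeat profiling would settle it. That is a much smaller concern, though, because even a perfectly maintained WiDr stock will profile as HT-29. I would expect the galectin-3 result to recur, and that agreement would look like generalization while adding no second patient. A disagreement would point to divergence between sublines.

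So I would change the cells before running the assays, using an authenticated, unrelated line such as HCT116 or LS174T, or a patient-derived organoid. I would detach gently, then sort live, stem-marker-positive cells into surface galectin-3-positive and negative fractions on three separate occasions. For spheres, I would plate single cells or limiting dilutions in serum-free, low-attachment conditions, count at about 10 to 14 days and replate. For apoptosis, I would treat both fractions soon after sorting with a dose range of 5-fluorouracil or oxaliplatin, measure annexin V with a viability dye at 48 to 72 hours, and compare each fraction with its own vehicle control, tracking growth since slower division can mimic resistance. More spheres and less drug-induced death in the positive fraction would support extension to another patient. The same result in WiDr would show only that the association persists in a metastasis-selected HT-29 derivative.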